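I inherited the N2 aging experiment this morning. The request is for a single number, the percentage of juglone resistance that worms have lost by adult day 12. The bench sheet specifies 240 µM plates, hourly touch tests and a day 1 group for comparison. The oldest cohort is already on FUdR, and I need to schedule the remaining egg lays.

My denominator worries me. Resistance can improve until around day 3, leaving day 1 below even day 12, so I could end up reporting a negative loss. I'll schedule days 1, 3, 5, 8 and 12 for one session and calculate loss as 100 × (1 − day 12 median survival / peak median survival).

Findings vary among labs, so I'll locate our peak with a pilot. I'll also run paraquat and heat to see whether any reversal is peculiar to juglone. An early gain could reflect real defenses, and uptake differences remain untested.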